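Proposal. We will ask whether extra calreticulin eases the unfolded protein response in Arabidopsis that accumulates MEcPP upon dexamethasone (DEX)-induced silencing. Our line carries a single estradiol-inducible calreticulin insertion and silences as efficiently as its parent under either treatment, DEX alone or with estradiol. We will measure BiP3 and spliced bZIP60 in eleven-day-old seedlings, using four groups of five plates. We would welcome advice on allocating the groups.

Review. The usual fear is that a second inducible system will interfere with the first, but your equal silencing answers that.

My concern is that you cannot raise the protein without also dosing the plant with a bioactive compound. When the comparison group receives neither, the compound's effects pass for the protein's. Transport biochemists meet this when calcium restores uptake into lipid vesicles even though the transporter has no calcium sensor, probably because the membranes need divalent ions.

Here the compound is estradiol, and the plant without the sensor is your parental line. If you tested only the calreticulin line, any suppression by estradiol would read as stress relief, and could conceal a real enhancement.

Such suppression does occur in this system. Estradiol can lower both markers in the parent while silencing and MEcPP accumulation remain normal, though the evidence is too narrow to predict how much at your dose. Please include parents given both inducers from the outset, and defer unstressed baselines. Assign five plates each to the parent and the calreticulin line on DEX plus vehicle, and five each on DEX plus estradiol, all treated together. Analyse Ct(reference) − Ct(marker) by two-way ANOVA, and report the genotype × estradiol interaction, with its confidence interval, as the transgene's effect.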